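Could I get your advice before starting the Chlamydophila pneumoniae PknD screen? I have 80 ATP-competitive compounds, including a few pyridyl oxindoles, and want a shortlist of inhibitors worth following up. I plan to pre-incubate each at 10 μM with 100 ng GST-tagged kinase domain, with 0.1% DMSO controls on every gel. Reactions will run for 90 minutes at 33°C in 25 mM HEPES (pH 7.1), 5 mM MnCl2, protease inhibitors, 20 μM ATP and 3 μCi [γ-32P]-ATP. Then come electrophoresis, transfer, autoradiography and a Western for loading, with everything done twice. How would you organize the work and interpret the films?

I read each band as phosphate accumulated on PknD by autophosphorylation. Without inhibition it should match DMSO, while lost protein or poor transfer would also weaken the Western. Labelling at the fusion protein's size should be PknD's own work, which a kinase-dead preparation could confirm.

Could a compound erase the band by aggregating? Flat, hydrophobic molecules sometimes do, and this buffer has no detergent. To spoil the shortlist, though, aggregation would have to rival real inhibition in frequency. At 10 μM I would expect only an occasional offender, whereas ATP-site compounds facing just 20 μM ATP have a good chance of binding properly. A hit among inactive close analogues would be reassuring, and a detergent retest handles the rest.

I also wonder whether labelling plateaus before 90 minutes, letting partly inhibited reactions catch up. That could hide weak inhibitors, but strong ones should still stand out, and one DMSO time course will show whether to shorten the reaction.

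I would go ahead, running about ten compounds per gel with DMSO lanes and a no-enzyme or EDTA control, and changing lane order for the repeat. I would quantify unsaturated exposures, divide by the Western signal and express each result against DMSO on the same gel. Compounds that cut labelling by roughly 70% or more both times, with intact protein, make the shortlist. I would then titrate those few with and without 0.01% Triton X-100 and at higher ATP. Real competitive inhibitors should survive the detergent and weaken as ATP rises.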